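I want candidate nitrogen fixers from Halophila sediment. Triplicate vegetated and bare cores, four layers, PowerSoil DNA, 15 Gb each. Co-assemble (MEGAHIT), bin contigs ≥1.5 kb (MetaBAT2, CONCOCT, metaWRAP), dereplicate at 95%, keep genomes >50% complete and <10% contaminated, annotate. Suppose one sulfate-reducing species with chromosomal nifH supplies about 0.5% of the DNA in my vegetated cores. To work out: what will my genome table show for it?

Assembly depends on coverage, and binning groups contigs by composition and abundance across samples. At 0.5% of 15 Gb, this species supplies 75 Mb per vegetated library. For a genome of roughly 4 Mb, that is about 19-fold coverage each, or over 200-fold across twelve libraries, which is ample.

Could a chimeric bin put its nifH in the wrong organism? That risk is greatest for short, poorly covered contigs and for plasmids whose abundance differs from their host's. Here the gene is chromosomal and should assemble with its neighbours on a contig that tracks the rest of the genome across layers and habitats. With 24 libraries supplying that pattern and metaWRAP reconciling two binners, misassignment is too unlikely to change my expectation.

The table should show one dereplicated genome for this species, passing both quality thresholds, at around 0.5% of vegetated reads. Its annotation should include nifH, probably beside nifD and nifK, along with sulfate-reduction genes such as dsrAB and aprAB. It goes on my list as a candidate sulfate-reducing nitrogen fixer.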